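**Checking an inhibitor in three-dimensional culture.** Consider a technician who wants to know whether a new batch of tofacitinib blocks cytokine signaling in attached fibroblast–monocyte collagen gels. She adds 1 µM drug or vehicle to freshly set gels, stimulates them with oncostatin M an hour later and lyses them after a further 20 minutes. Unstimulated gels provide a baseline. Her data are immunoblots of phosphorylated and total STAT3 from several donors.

Addition time needs its own test when these gels are followed through days of contraction, because an initial dose may miss a dependence that a delayed dose reveals. This experiment ends 80 minutes after dosing and measures the immediate response to a supplied cytokine. There is no later phase to cover, so ordinary pretreatment is appropriate. Divide phospho-STAT3 by total STAT3 for each sample, confirm that stimulation raised this ratio, and compare drug with vehicle within donors. A return toward baseline shows that the batch inhibits this response.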